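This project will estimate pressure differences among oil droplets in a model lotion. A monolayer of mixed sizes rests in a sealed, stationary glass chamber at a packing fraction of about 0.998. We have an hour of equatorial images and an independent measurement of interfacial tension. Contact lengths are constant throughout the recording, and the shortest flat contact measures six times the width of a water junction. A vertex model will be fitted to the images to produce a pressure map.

Model settings. We will retain the conventional neighbor exchange cutoff. That setting needs calibration when shear drives contacts toward disappearance, because they can fail suddenly with a flat stretch of about one junction width remaining. A model that waits for junctions to meet then postpones yielding. Our layer is at rest, and its contacts are long and unchanging. Neither the conventional cutoff nor one twice as large would be reached, so the choice cannot affect the pressure map.

The analysis will proceed as follows.

1. We will segment the images to obtain droplet areas, junction centers and the list of neighbors. Droplets cut by the image border will serve only to fix the boundary.
2. We will measure the packing fraction φ and the number of droplets per area ρ, then enter ℓ = 2.0√((1−φ)/ρ) as the cutoff.
3. We will initialize the model from the observed network, allowing edges to curve. Each film between droplets will carry twice the measured interfacial tension, adjusted for any measurable contact angle.
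4. We will minimize interfacial energy while holding each droplet's area fixed. The multipliers that enforce those areas give the pressures, up to a common offset.
5. We will compare the relaxed junction positions with the images. Where a film's curvature can be resolved, we will also check that the pressure difference across it agrees with film tension multiplied by curvature.
6. We will repeat the calculation on frames from the beginning, middle and end of the hour to estimate segmentation noise, and propagate the uncertainty in tension.

Reporting. Pressures will be given relative to the mean for the field of view, with uncertainties and the remaining mismatch in junction positions. The results will describe the resting layer, and no fast imaging or yielding measurements are required to obtain them.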